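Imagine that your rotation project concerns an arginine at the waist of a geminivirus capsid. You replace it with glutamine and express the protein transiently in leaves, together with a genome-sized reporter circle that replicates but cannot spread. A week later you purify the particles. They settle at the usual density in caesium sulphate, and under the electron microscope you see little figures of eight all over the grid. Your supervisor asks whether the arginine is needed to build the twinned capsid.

Most of us would count the figures of eight, point to the gradient and say no. Yet a protein that has completely lost its geminate interface can pass both tests. Given full-length DNA, it may build two separate isometric shells that stay side by side, probably because they share that DNA. We call these doubles. The gradient misses the difference because it responds mainly to the proportions of protein and DNA.

So what should you look at? Look at the seam. In a geminate capsid, each half lacks a pentamer, and the halves fuse there. You see a straight line running right across the particle. In a double, you see two rounded outlines without that line. Only the first kind earns the name geminate.

Begin by expressing wild type in the same way, with a replicon that supplies no coat protein. Particles from a natural infection are the wrong control, since they are nearly all geminate, whereas expressed wild type also makes doubles and singles. Treat the samples alike, because doubles seem to come apart readily.

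Next, fix your criteria on the control and score blind. Call geminates G, doubles D and singles I, and keep a separate column for doubtful particles. Calculate G/(G + D + I), then G/(G + D). Should none of your n particles be geminate, quote 3/n as the approximate 95% upper limit.

If the seams are blurred, compare two-dimensional class averages with a known geminate structure. Long particles tend to lie flat in stain, so a three-dimensional answer may take cryo-EM.

Finally, repeat with half-length DNA. If wild type makes geminates and your mutant makes only singles, suspect a defect. Outside the begomoviruses, this check may yield no particles at all.

Now you can answer. True geminates at wild-type frequency mean glutamine is tolerated. Doubles and singles alone mean shells form but fail to fuse. The evidence for this behaviour is narrow and qualitative, so let your own controls guide you.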